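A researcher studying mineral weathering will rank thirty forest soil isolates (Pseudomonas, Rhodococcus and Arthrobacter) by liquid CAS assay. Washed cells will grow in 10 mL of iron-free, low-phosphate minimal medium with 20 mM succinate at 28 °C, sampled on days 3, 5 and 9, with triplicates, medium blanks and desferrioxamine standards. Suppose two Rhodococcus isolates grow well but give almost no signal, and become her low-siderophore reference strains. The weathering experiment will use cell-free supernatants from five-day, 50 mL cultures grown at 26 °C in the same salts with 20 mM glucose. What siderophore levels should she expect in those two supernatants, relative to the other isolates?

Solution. The forecast depends on whether a weak CAS signal belongs to the strain or to the culture it was measured in. The move from 28 to 26 °C is small for soil bacteria, and day five lies within the sampled period, so neither should turn a nonproducer into a producer. The larger volume could change aeration, but with comparable shaking and headspace that should be modest. Low phosphate and medium blanks take care of the main background interference.

Next, consider how the two isolates grew well without added iron. They might need very little, live on stored or contaminating iron, or keep their chelators in the lipid-rich cell envelope. They might equally have good secreted siderophores that are barely expressed on succinate. All of these give a nearly blank supernatant, and triplicates on three dates cannot separate them, because every culture has the same carbon source.

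That makes the switch to glucose the important change. It alters growth yield, iron demand and precursor supply, and a strain satisfied by trace iron on one substrate can become starved on another. Consuming succinate also raises the pH, whereas glucose often lowers it, especially with little phosphate buffering. The comparison strains can move too, since fluorescent pseudomonads commonly make more pyoverdine on succinate. Many also oxidize glucose to gluconic acid, which weathers minerals independently of siderophores. There is no reason for three genera to shift in parallel.

She therefore cannot expect the two supernatants to be reliably the lowest. They may stay low, but there is a real risk that either will match or exceed other isolates. I am confident that the succinate ranking is insufficient, though the direction of change for these strains is unknown. She should run the ranking in the five-day, 50 mL glucose cultures at 26 °C and choose her references from those results, recording supernatant pH so that acidity is not mistaken for siderophore action.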